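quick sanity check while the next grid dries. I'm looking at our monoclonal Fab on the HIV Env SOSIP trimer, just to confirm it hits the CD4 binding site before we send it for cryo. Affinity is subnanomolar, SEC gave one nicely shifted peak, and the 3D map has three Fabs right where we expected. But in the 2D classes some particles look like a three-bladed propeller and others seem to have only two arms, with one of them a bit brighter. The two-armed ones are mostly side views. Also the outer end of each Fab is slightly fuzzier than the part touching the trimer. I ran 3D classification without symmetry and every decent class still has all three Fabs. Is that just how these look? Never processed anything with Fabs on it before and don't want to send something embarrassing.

Yes, that's just how these look, and I'd send it. A shifted SEC peak and three Fabs in every good class without imposed symmetry is what you want from a fully occupied complex.

The propellers are views down the threefold axis. From the side, two Fabs can overlap in projection, so you see two arms, with the overlapping pair brighter. The third can also be hidden against the trimer. If a substantial fraction really had only two Fabs, your asymmetric classification should have pulled it out.

The fuzzy outer ends are normal too. The variable domains are held against Env, while the constant domains move around the Fab elbow and blur on averaging. They will probably be weaker in the cryo map as well, which rarely matters for seeing the epitope.

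For the handoff, I would do the following:

1. Send the SEC trace, a representative micrograph, the 2D classes and the map refined without symmetry. A figure with a known Env structure docked in, ideally one bound to a CD4 binding site Fab such as VRC01, makes the assignment easy to see.
2. Ask what concentration they want. Around 1 to 2 mg/mL is a common start without detergent, and roughly 4 to 7 mg/mL with it. Send freshly purified complex on ice, with no glycerol and some spare buffer.
3. Mention that Env complexes can adopt preferred orientations in ice, even when the stain views look well mixed. A little DDM or LMNG added just before freezing often helps, with tilted collection as the fallback.

If you want a reassuring slide, put projections of your 3D map beside the matching 2D classes. The same three-Fab map should reproduce both the propellers and the two-armed views.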